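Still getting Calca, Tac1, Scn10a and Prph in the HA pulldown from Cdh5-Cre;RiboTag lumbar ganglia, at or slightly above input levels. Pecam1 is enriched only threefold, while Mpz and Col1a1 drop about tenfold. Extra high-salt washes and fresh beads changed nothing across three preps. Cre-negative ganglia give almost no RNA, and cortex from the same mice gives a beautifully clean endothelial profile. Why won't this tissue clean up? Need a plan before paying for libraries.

Most likely the sensory neurons carry HA-tagged ribosomes, which no wash will remove. Constitutive Cdh5-Cre (JAX 033055) can recombine in nearly all dorsal root ganglion neurons, probably through brief embryonic promoter activity. Excision is permanent, so the tag persists without adult Cdh5 expression.

The tenfold loss of Mpz and Col1a1 and the nearly empty Cre-negative control show that the pulldown works, while clean cortex argues against germline recombination. I'd hold the libraries and do the following.

1. Stain ganglia from two or three of these mice for HA, CD31 and NeuN, alongside a Cre-negative control. HA in neuronal cell bodies settles it. Use the RiboTag animals themselves, because Cdh5 lines may differ and other reporters recombine with different sensitivity.

2. If neurons are positive, switch to Cdh5-CreERT2 with adult tamoxifen, which should avoid developmental recombination. Repeat the staining and qPCR in a pilot to verify that. Tie2-Cre (JAX 008863) should also spare these neurons, but targets blood lineages, so expect macrophage transcripts.

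3. If neurons are negative, test for association after lysis by mixing Cre-negative ganglia with Cre-positive cortex before homogenizing. Recovering Scn10a and Prph would implicate the lysate, so try diluting it and shortening the incubation.

4. If changing drivers is impractical or fails, sort CD31-positive, CD45-negative cells from pooled ganglia, accepting that you will measure total rather than ribosome-bound RNA.

Sequence once neuronal markers are depleted about as strongly as Mpz, and include matched inputs. Filtering out neuronal genes afterward won't rescue the current preps, because genes expressed by both cell types would remain mixed.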